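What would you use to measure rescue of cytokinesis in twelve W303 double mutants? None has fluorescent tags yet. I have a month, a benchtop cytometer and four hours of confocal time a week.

I'd count cell chains in all twelve untagged strains, back that up with DNA content by flow, and save the confocal for the best two or three. Sixteen hours won't cover replicated movies of everything.

- In week one, run tenfold spot dilutions and a pilot with wild type and the parent mutant. Assuming a conditional allele, sample at zero, two, four and six hours after the shift, and choose the earliest time with a clear difference. Order tagging primers now.
- In week two, test all twelve at that time in three independent cultures, with both controls in every run. Fix half of each sample in 3.7% formaldehyde, sonicate briefly, and score 200 cell groups blind for three or more connected bodies. Any phase contrast microscope will do. Recount after zymolyase in 1 M sorbitol, which separates cells joined only by wall and leaves true cytokinesis failures connected.
- Fix the other half in 70% ethanol, treat with RNase and proteinase K, and stain with 1 µM SYTOX Green. Collect 20,000 events and compare the fraction above 2C. Sonicate identically, because clumps mimic failed division, and avoid tight singlet gates, which discard the chains you want to measure.
- In weeks three and four, image Myo1-GFP in the leading strains and controls, taking a stack every minute at the restrictive condition. Aim for about 30 divisions each, scoring completion and constriction time. Multiwell chambers and multiple stage positions stretch each session.

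Tag by direct transformation to keep the W303 background, starting with the controls and promising strains as soon as the spots are read, since verified clones take a week or more. Check that tagging leaves growth unchanged, and include the corresponding suppressor single mutants for your finalists. If you later repair W303's truncated BUD4 to film septins, run movies, flow and spots on those finalists and controls with each allele. With some suppressors, repair can leave division incomplete even though rings constrict and colonies grow.

If tagging stalls, calcofluor and a nuclear stain on fixed cells will still show abnormal septa and multinucleate chains. Together with the counts and flow, that makes a sound case for or against rescue.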